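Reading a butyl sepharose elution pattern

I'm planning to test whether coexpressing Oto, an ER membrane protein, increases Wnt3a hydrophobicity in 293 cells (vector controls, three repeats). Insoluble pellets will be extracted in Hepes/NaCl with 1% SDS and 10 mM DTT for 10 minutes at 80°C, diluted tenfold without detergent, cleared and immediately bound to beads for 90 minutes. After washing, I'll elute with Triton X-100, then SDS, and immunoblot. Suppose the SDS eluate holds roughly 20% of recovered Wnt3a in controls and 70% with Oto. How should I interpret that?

Oto coexpression shifts Wnt3a in the insoluble fraction towards a more hydrophobic form, provided the repeats agree. Protein that resists Triton and needs SDS for elution is more tightly bound to the butyl groups, and that share has risen about 3.5-fold.

Could Oto itself be tethering Wnt3a to the beads? That would require a complex to survive 1% SDS and DTT at 80°C, which should break both noncovalent and disulfide links, or to reform efficiently from denatured, diluted proteins in 0.1% SDS. Neither is likely, so the elution should reflect Wnt3a's own properties. The shift would fit an added or retained lipid, although it does not identify the modification.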